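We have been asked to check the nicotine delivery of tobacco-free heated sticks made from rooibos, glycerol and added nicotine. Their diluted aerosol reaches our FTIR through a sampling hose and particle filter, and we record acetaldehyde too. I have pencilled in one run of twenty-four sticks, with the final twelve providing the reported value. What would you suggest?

Take your value from the earliest sticks after cleaning the hose and replacing the filter. Residue can become a growing nicotine trap, leaving your final twelve consistent but low.

This is an extrapolation from limited heated-tobacco evidence, so try ten or more rooibos sticks first. Find where nicotine's area declines or its peak starts trailing acetaldehyde's, and end subsequent runs before that point. Clean between runs, confirm that the signal recovers, and average the run means. If timing and recovery never deteriorate, you can use longer runs.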